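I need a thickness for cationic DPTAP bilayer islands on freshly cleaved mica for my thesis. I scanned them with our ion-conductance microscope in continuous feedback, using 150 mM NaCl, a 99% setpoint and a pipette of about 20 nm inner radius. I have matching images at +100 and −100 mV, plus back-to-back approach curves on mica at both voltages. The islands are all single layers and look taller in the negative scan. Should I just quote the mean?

No, the mean will probably be several nanometres too high. The pipette stands furthest from nearly neutral surfaces and closer to charged ones of either sign. Reversing the voltage roughly mirrors this behaviour, so strongly charged mica still looks too low after averaging.

With no stacked layers to measure between, your most direct route is atomic force microscopy at about 100 pN. To use your existing data, do the following.

1. Level and align the images, then obtain Δh = h(−100) − h(+100) from the peak separation in the difference histogram.
2. Calculate σ_lipid − σ_mica ≈ 5.8 Δh, with charge density in mC/m² and height in nm.
3. Simulate axisymmetric Poisson–Nernst–Planck approach curves for your own pipette over ±50 mC/m², meshing finer than the Debye length near surfaces. These give the standoff d(σ, V).
4. Find σ_mica by matching the standoff difference between your approach curves to the simulation.
5. Calculate t = h(V) − d(σ_lipid, V) + d(σ_mica, V).

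Report t as an estimate beside both raw heights. Agreement between corrected polarities is largely built in, so seek an independent check.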